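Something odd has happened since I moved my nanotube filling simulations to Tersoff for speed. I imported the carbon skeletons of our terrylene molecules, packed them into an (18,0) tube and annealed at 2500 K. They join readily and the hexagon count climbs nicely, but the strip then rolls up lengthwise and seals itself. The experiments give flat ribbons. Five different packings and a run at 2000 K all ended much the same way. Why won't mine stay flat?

Your strips almost certainly roll up because they have no hydrogen. Importing only the carbon skeletons left dangling bonds all around each molecule. That is why they join so readily, and why the strip then zips its two edges together into a tube. Real terrylene keeps most of its edge hydrogen as it fuses. Repacking or cooling to 2000 K leaves that driving force intact, and the hexagon count hides the problem because tubes are made of hexagons too.

I would set up the next run like this:

1. Restore the complete molecules, with all 16 hydrogens each.
2. Switch to REBO with a Lennard-Jones term between host and guests. AIREBO is an alternative, but can favour chains in this confined space. The usual carbon Tersoff files describe neither hydrogen nor the van der Waals attraction to the wall.
3. Use a timestep of about 0.2 fs and a periodic or capped tube, keeping the released hydrogen inside.
4. Run several seeds at 2500 to 3000 K and allow tens of nanoseconds. Fusion will be much slower because carbon-hydrogen bonds must now break. Cool gradually before judging the shape.
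5. Track the product's H/C ratio, flatness and number of two-coordinate carbons alongside the hexagons. Terrylene starts at an H/C of 0.53, ideal end-to-end fusion approaches 0.40 and wider ribbons about 0.3, so a much lower value warns of stripped edges or side reactions.

Before committing to long runs, anneal two ready-made ribbons in your tube under the new potential, one with hydrogenated edges and one bare. If only the bare one closes, you have isolated the cause. Your (18,0) host is about 1.41 nm across, which suits a ribbon of this width, and mild twisting is normal.

To recover speed, freeze the host and skip its internal interactions, or replace it with a cylindrical wall. You can also weaken the C-H bonds slightly, at the cost of realistic kinetics: raise REBO-II's attractive C-H exponent β from 1.4344 to about 1.54 Å⁻¹ and try 1 ns at 3000 K with a 0.1 fs step. Overshooting strips the edges and brings the rolling back, so scan 1.50 to 1.57 in steps of 0.01 for terrylene. If you only need the final geometry, build the hydrogen-terminated ribbon directly and relax it inside the tube, although that won't tell you how it forms.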